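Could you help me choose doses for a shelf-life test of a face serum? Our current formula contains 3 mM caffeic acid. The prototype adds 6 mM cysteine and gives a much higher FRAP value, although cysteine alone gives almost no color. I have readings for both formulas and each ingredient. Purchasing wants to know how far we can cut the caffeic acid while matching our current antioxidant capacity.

Do not base the cut on those readings. In FRAP, a twofold excess of a nearly silent thiol can double a phenol's signal, and with your pair the factor can approach five. This is assay bias and does not show better protection. Deducting one or two electrons per cysteine for recycling would probably still leave you underdosing.

1. Prepare the current formula, several reduced-dose candidates and each ingredient alone at matching concentrations.
2. Measure them by CUPRAC, in which these signals add. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted sample. Read at 450 nm after 30 minutes.
3. Calculate 100 × (mixture − sum)/sum, where the sum covers the separate, blank-corrected ingredient readings. Expect deviations within about 5%, but confirm this in your serum base, because the evidence covers few pure compounds.
4. Take forward the lowest dose that matches your current formula's CUPRAC value, plus a higher one.

Equal capacity does not guarantee equal stability, so let the shelf-life test decide between them.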